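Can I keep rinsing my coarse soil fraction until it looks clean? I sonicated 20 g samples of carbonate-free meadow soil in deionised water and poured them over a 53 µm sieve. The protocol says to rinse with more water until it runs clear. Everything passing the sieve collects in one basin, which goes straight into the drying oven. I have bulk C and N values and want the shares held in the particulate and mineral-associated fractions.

Yes, follow your protocol.

Rinsing causes trouble when a heavy fraction has been separated in sodium iodide or sodium polytungstate. The soil becomes saturated with sodium, and lowering the salt concentration mobilises organic matter, which is then discarded with the washings. Such pellets are best dried with their salt.

Your soil has only met deionised water, so you have added no sodium and have no reagent residue to account for. You also dry the whole basin, so whatever passes the sieve stays in your budget.

Rinse until the water clears, since fine particles left on the sieve would inflate the particulate pool. Dry both fractions to constant mass at about 50 °C, then weigh, grind and analyse them. For each, carbon in g/kg soil equals its measured concentration in g/kg multiplied by its mass and divided by the starting dry soil mass. Do the same for nitrogen, and check the sums against your bulk values. When reporting, mention that the fine fraction includes water-soluble material.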